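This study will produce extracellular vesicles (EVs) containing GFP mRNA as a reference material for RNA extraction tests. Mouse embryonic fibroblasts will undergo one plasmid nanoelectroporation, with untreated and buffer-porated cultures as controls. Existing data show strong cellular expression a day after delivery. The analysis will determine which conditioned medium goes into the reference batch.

We will assume no export delay, because EV mRNA can peak with cellular mRNA near 8 hours, before particle release peaks, and then decline despite continued expression and secretion. Medium will be collected and replaced every 4 hours from poration through 32 hours. For each interval, we will measure small EV number, N, and transcript copies after DNase treatment, M. Pooling will begin at time zero and end when yield, ΣM, levels off while loading, ΣM/ΣN, falls. The provisional 0–16-hour window is unverified in these fibroblasts and will be revised accordingly.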